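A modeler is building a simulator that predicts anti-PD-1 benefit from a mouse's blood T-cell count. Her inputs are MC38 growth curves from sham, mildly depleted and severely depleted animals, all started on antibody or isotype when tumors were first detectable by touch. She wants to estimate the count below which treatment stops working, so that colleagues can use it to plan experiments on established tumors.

Most people would regress benefit on T-cell count straight away. Consider, however, how benefit arises.

In a toy model, N available T cells yield aN effectors, where a represents antigen-driven priming. Treatment works when aN exceeds a demand D that rises with tumor burden. The cutoff is thus D/a, which changes with the setting. Hosts separate only when

N(depleted) < D/a < N(sham).

Tiny MC38 tumors can put D/a below both counts, so everyone responds and her cutoff is invisible. Advanced tumors can put it above both.

It follows that she should first vary D, piloting anti-PD-1 against isotype in each host at several sizes, including 100–200 mm³, where laboratories report differing responses. If even shams fail there, she should try raising a. Giving all arms 12 Gy locally and 4 mg/kg intraperitoneal cisplatin at 100–150 mm³ probably does so. Antibody at 10 mg/kg, given 2, 5 and 8 days later, can then help shams but not severely depleted mice.

This window is sparsely documented, so she must verify it by testing host × treatment × time on log volume in a mixed model. Her cutoff will hold only for that setting.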